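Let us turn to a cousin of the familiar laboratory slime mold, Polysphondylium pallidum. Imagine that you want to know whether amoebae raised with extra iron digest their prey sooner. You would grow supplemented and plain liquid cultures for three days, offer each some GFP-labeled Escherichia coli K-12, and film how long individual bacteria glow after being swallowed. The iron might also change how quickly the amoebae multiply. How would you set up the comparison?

An acceleration shows only if the control leaves room for it. In Dictyostelium discoideum DH1-10 grown in HL5 to 2–5 × 10⁶ cells/mL, ingested GFP-labeled Klebsiella pneumoniae KpGe fade with a half-life near fifteen minutes, versus a few minutes expected in sparse cultures. Whether Polysphondylium behaves similarly is unsettled, but if so, unequal growth could mimic or mask an iron effect. So first time untreated sparse and dense cultures side by side, counting uptake too. Choose dense growth only if you need a slower control and it supplies one with normal feeding. Then harvest both groups at matching densities.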